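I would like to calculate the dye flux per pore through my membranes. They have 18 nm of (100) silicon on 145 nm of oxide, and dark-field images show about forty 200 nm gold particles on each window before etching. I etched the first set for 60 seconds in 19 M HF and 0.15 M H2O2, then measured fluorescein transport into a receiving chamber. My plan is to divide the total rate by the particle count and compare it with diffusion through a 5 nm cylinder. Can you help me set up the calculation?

The calculation needs round pores, and your bath may have made slits. At 0.15 M peroxide, large gold particles can move across silicon this thin, cutting openings under 10 nm wide but up to several micrometers long. A large HF excess does not prevent this. The oxide probably blocks downward etching while the oxidant keeps lateral etching going. One long slit can have the area of hundreds of your intended pores, so establish the geometry first.

1. Survey an existing membrane by SEM in fields several micrometers wide, then zoom in. If it has slits, do not fit that set with a cylinder model.
2. Prepare new chips with the same gold. Particles larger than 1.1 times the film thickness should detach in a low-peroxide bath and leave pores of about 4–5 nm.
3. Combine water, 49% HF and 30% H2O2 at 160:320:1 by volume just before use. This gives about 19 M HF and 20 mM peroxide, and it is the change that matters most.
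4. Shield the backside oxide and etch with 10–20 µL per chip for about 60 seconds. Take full HF precautions, as minor skin contact can be lethal.
5. Repeat the SEM survey. If slits persist, halve the peroxide while holding HF fixed. The recipe has only qualitative support, and different doping may require adjustment.
6. Inspect the oxide undercuts by differential interference contrast microscopy. A circular undercut indicates a round opening, even beside an occasional surface track.
7. Count circular undercuts wider than 180 nm, which indicate open channels for your oxide thickness. Use this count as N, since a particle need not produce an open channel.
8. Measure pore diameters by TEM on a companion chip.

Then repeat the transport measurement and divide the total rate by N. Use the measured diameter in your diffusion model.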